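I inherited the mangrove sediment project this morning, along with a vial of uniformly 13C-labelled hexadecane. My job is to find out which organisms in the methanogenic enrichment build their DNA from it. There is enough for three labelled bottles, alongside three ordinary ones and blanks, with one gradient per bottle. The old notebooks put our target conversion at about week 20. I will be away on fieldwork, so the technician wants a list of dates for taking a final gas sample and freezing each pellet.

My first instinct is to write week 20 for everything, since carbon isotopes normally change rates by a few percent. But every curve in those notebooks came from unlabelled feed. Fully labelled hexadecane can put a culture a month or two behind, and I could end up freezing cells that have barely begun making heavy DNA.

What I really need is two bottles that have consumed the same share of their alkane. Nobody can watch the methane, so I will have to trade replication for coverage.

The controls are predictable enough for weeks 18, 20 and 23. The labelled bottles need a later, longer spread, so I will request weeks 21, 28 and 34 and hold the shelf until week 40. I am keeping week 21 because the evidence for a lag is slim and this culture may show none.

From each gas sample I will calculate blank-corrected methane as a fraction of 12.25 moles per mole of hexadecane. Those fractions will decide which gradients I compare, and will show whether our culture lagged.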